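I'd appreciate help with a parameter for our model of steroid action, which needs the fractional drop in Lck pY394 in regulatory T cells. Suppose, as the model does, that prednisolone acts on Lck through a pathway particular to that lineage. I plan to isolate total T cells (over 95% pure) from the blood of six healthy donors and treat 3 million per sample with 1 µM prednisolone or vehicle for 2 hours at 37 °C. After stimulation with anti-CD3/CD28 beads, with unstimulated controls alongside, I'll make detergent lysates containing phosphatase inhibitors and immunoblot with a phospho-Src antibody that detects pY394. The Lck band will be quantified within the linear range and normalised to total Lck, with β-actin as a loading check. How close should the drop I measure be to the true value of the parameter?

The deciding question is whose Lck ends up in the band. Your parameter belongs to regulatory T cells, but the lysate contains every T-cell subset, and Tregs make up only about 5% of blood T cells. Averaging would do little harm if all subsets responded alike. Your model, however, assumes that the pathway is particular to Tregs, so the other 95% or so contribute signal that the drug leaves unchanged.

The measured fractional drop will be the true Treg drop multiplied by the Tregs' share of the pY394 signal in the vehicle sample. If their signal per cell is roughly that of other T cells, a true drop of 50% would appear as about 2.5%, and even complete loss would appear as about 5%. Replicate immunoblots commonly vary by something like 10–20%, so six donors are very unlikely to resolve that. Normalising to total Lck does not help, because it comes from the same mixture. Nor can you usefully divide by the Treg frequency, since that magnifies the noise about twentyfold and assumes equal phosphorylation per cell. A large drop in this blot would actually point to an effect on conventional T cells, contrary to your model.

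You need to measure the Tregs separately. Sort CD4-positive, CD25-high, CD127-low cells, confirm FOXP3 on an aliquot, rest them, and run the same treatment with conventional T cells alongside. Obtaining 3 million per condition will probably require leukapheresis material, so you may need to scale down the blot. Phospho-flow with Treg gating needs fewer cells, although the phospho-Src antibody also recognises activated Fyn, which flow cannot separate by size.

As planned, the measurement will not be close. Expect roughly a twentieth of the true value, probably indistinguishable from zero, and take the parameter from purified Tregs instead.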